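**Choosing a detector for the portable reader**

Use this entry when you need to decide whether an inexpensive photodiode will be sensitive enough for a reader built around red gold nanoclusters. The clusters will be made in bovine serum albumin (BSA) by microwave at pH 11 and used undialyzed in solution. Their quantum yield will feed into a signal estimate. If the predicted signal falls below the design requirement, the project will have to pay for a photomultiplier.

1. **Settle the albumin before estimating anything.** Order Sigma-Aldrich defatted ≥98% BSA for supplementation, or non-defatted ≥98% where the protein must be used as supplied. The non-defatted ≥96% grade gives roughly 30% lower quantum yield than its ≥98% counterpart. An estimate based on whichever bottle is nearest could therefore rule out a perfectly adequate detector.

2. **Make the solutions.** Use deoxygenated deionized water for 40 mg/mL BSA, 10 mM chloroauric acid and 1 M sodium hydroxide. Fixed concentrations keep the test material representative of later batches.

3. **Supplement the defatted protein.** To each 1 mL, add 62 µL of palmitic acid dissolved at 15 mg/mL in ethanol. These six molar equivalents raise the quantum yield by about a quarter, enough to matter in a marginal design. Addition immediately after synthesis is just as effective.

4. **Load the gold and add base.** Stir the protein vigorously with 1 mL of the gold solution for 90 seconds, then with 0.2 mL of hydroxide for 90 seconds. The clusters need alkaline conditions to form in this recipe.

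5. **Heat and hold.** Apply 150 W for 10 seconds, stand the vial at room temperature for 20 minutes, and keep it at 4 °C until day four, so that every batch is read at the same maturity.

6. **Determine the yield.** Dilute to 1 mg/mL protein and excite at 280 nm. Divide the corrected area of the 650 nm band by the emission area of absorbance-matched tryptophan, and multiply by 0.12. Using only the red band excludes the protein's own fluorescence.

7. **Predict the photocurrent.** Multiply photons absorbed per second at 280 nm by the quantum yield, the optical collection efficiency, the detector's quantum efficiency and the electron charge. Any yield lost through the choice of albumin carries proportionally into this figure.

8. **Specify detector and reagent together.** The estimate belongs to this formulation. Choose the photodiode when that current meets the requirement, and write "defatted ≥98% BSA with six equivalents of palmitic acid" into the reader's reagent specification.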